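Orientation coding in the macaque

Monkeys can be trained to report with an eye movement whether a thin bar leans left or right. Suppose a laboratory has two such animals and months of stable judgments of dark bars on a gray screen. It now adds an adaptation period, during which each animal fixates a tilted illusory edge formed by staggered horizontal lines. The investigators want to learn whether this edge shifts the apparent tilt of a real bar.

The familiar gray screen should serve as a comparison, while the main test places the bar among lines like those in the adaptor. Tilt aftereffects depend partly on the resemblance between adapting and test backgrounds, even at equal mean luminance. Removing the lines can therefore conceal real transfer. Dividing by a bar-to-bar aftereffect does not help, since only that denominator benefits from matching backgrounds.

First, reproduce the inducers' orientation, width, spacing and luminance, keeping the same field luminance and aperture. Remove the stagger, place the continuous lines midway between the adaptor's line positions, and draw a black bar over them. Pilot any other contrast or polarity.

Second, control for intersections with a version whose lines stop short of the bar. Leave a strip about 0.5° wide for a 0.1° bar, and jitter the ends by up to 0.3° so that they form no edge.

Third, prepare two mismatched displays of equal mean luminance: plain gray and short vertical lines. Give the vertical lines the same total length as the shortened horizontal ones, and jitter their positions so that gaps cannot signal tilt.

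Fourth, collect unadapted judgments on every background, then run counterbalanced adaptation blocks, including a bar-to-bar reference. Fit P(clockwise) = 1/(1 + exp(−a(x − b))), where x is bar orientation. The aftereffect is adapted b minus baseline b on the same background, which cancels additive biases from the lines.

Finally, compare matched and mismatched aftereffects within each animal. Inspect a, which falls if texture simply makes judgment harder. If sessions allow, cross two backgrounds between adaptor and test. Similarity favors both matched pairings, whereas salience favors a conspicuous adaptor with a faint test.

Expect any transfer to remain well below the reference. The supporting evidence is limited and the mechanism unsettled, so use these comparisons to establish the effect's size in your monkeys.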